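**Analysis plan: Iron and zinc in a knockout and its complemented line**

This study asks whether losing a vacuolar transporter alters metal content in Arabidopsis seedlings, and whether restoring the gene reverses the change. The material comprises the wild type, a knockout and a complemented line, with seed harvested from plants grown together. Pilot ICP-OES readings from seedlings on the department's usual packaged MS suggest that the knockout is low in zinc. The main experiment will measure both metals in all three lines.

**Media.** The reference medium will be standard MS prepared in-house from single salts, with additives checked for citrate. Packaged versions can hold around 50 µM of this extra chelator, which may reduce tissue iron and bring out genotype-specific zinc deficits. Simply enlarging the pilot would not reveal that dependence, while using only citrate-free plates could conceal a real defect. Each batch will therefore be divided into 0, 50 and 100 µM citrate treatments at pH 5.7. The pilot product will form a fourth treatment, and its full ingredient list will be requested.

**Sampling.** Each line and medium will contribute four pools of roughly 200 seedlings on day 10. A second harvest will follow on day 13, as differences can develop with age regardless of citrate.

**Analysis.** Both metals will be expressed relative to wild type within each medium and age, and the genotype-by-citrate interaction will be tested. Complementation will be judged wherever the knockout differs. Differences requiring citrate will be reported as conditional, with the concentration stated. Prior evidence is slight, so no response is presumed, and conclusions will cover plate-grown plants only.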